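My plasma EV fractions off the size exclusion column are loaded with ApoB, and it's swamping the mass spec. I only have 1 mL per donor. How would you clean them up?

I'd add an iodixanol density step, because ApoB lipoproteins overlap EVs in size but are mostly below 1.06 g/mL, against roughly 1.08 to 1.19 for EVs.

1. Pool only the earliest EV fractions, since LDL increases in later ones. A 70 nm column carries over less than a 35 nm one.
2. Concentrate to about 0.5 mL on a regenerated cellulose filter.
3. Layer this over 10%, 20% and 40% iodixanol in a small tube, and spin at 100,000 g for 16 to 18 hours at 4 °C.
4. Remove the upper lipoprotein layers first, then collect the EV band with a fresh tip.
5. Lyse directly and use SP3 or S-Trap cleanup with thorough washing, avoiding another lossy spin. Expect a few micrograms at most, so use low-bind tubes and DIA acquisition.

Practice on 1 mL portions of pooled plasma, tracking CD9, syntenin and ApoB. You should see much less ApoB, though some stays bound to EVs.

With many donors or no ultracentrifuge, try CD9/CD63/CD81 bead capture, accepting that it selects subpopulations. Anti-ApoB depletion also works but can remove EVs. If you are still collecting, ask for fasting blood to reduce chylomicrons.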